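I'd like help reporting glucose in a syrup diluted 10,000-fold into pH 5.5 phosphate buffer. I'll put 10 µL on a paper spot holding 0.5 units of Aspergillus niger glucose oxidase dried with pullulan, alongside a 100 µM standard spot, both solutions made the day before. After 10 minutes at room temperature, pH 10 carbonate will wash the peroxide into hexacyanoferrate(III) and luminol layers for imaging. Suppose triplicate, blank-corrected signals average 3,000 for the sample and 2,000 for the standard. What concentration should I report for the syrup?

The sample gives 1.5 times the standard's signal, which suggests 150 µM glucose in the diluted solution. The main question is whether incomplete oxidation could distort that ratio.

Each spot receives only 1 to 1.5 nmol of glucose, while 0.5 units nominally converts 500 nmol per minute. That comparison overstates the margin, because the glucose is far below the enzyme's Michaelis constant of roughly 30 mM. In 10 µL, the first-order rate constant is roughly 1 to 2 per minute, so ten minutes should consume nearly all the available substrate. Even if drying destroyed much of the activity, first-order kinetics would convert the same fraction on both spots. Only unequal activity or timing, combined with substantial activity loss, would shift the ratio. Dissolved oxygen, at about 250 µM and replenished from air, is sufficient.

The enzyme also acts only on β-glucose, about 64% of the equilibrium mixture, and the α form converts slowly enough that some will remain after ten minutes. A freshly dissolved standard could therefore mislead. Here both solutions have stood overnight in the same buffer, so their anomer proportions match and the unreacted fraction cancels. The 10,000-fold dilution also makes the syrup's colour, viscosity and minor reductants negligible.

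The proportional calculation therefore holds: 100 µM × (3,000/2,000) × 10,000 = 1.5 mol/L. The syrup should be reported as containing about 1.5 M free glucose, or 270 g/L (27 g per 100 mL), taking the dilution as volumetric.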